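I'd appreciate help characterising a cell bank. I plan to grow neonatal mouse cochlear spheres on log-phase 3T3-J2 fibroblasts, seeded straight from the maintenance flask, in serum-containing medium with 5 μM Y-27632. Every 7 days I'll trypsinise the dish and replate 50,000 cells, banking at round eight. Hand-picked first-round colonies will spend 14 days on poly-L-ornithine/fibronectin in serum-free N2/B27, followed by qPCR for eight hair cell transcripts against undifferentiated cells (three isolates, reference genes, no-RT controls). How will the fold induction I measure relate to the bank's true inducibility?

Your measured induction will probably greatly overstate the bank's inducibility, because the bank is likely to consist mostly of 3T3-J2 fibroblasts.

Feeders taken straight from a log-phase flask have not been growth-arrested. They double roughly once a day in serum, and 5 μM Y-27632 will not stop them. Trypsinising the whole dish carries them forward with the cochlear cells, so each 50,000-cell transfer is likely to contain a larger share of fibroblasts, which also crowd out the epithelial colonies. Even a twofold advantage per round shifts the ratio more than a hundredfold over seven transfers.

Your qPCR would miss this takeover. Hand-picking first-round colonies enriches for cochlear cells before most of the competition has happened, and those cells may well induce hair cell transcripts. The round-eight vials would probably show little or no induction, since fibroblasts will not become hair cells in N2/B27. Replicate isolates, reference genes and no-RT controls cannot make the early colonies representative of the bank.

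Arrest the feeders by irradiation or mitomycin C, for example 10 μg/mL for two to three hours followed by thorough washing. Confirm that a feeder-only dish does not expand, and supply fresh arrested feeders each round. Then thaw a round-eight vial, check its epithelial content with EpCAM or cytokeratin staining, and run the differentiation on those cells against undifferentiated cells from the same vial.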